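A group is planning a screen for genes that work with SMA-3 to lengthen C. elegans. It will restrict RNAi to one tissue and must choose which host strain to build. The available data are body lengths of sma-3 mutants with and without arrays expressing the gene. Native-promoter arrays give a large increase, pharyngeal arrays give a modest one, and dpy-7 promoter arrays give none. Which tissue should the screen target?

The choice follows from what produces a length gain. The tissue must be able to contribute, the promoter must supply enough Smad at the right time, and any cooperating tissues must do their part. A zero can reflect failure of any of these conditions, so it cannot exclude the hypodermis.

Consider the promoter first. The collagen drivers dpy-7 and rol-6 can rescue a cuticle defect yet fail with a Smad. Molt-linked cycling is a possible, untested reason. **Hence elt-3 is the better first hypodermal driver.**

Now consider cooperation. A construct with no effect alone can add substantial length once the pharynx also has SMA-3. **Hence combinations must precede exclusion.**

1. Use a null allele, since missense protein may interfere.
2. Validate one cassette, including any tag, under the native promoter. Retain small introns and remove large ones that might carry enhancers.
3. Test elt-3 and the other drivers singly. Then inject myo-2 plus marg-1 constructs with and without each hypodermal construct.
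4. Found several lines from fluorescent larvae to avoid selecting on adult size.
5. Measure synchronized animals 96 hours after egg laying at 20°C. Repeat near 120 hours, when all are laying, because faster maturation exaggerates early rescue.
6. Compute each line's percentage gain, 100 × (transgenic mean / non-transgenic sibling mean − 1), and compare it with native rescue. A combination that exceeds the pharyngeal mix implicates the hypodermis.
7. Check pharyngeal drivers for hypodermal leakage with long reporter exposures, and confirm that they cannot rescue a dpy-7 mutant when driving dpy-7.

Keep every contributing tissue as a screen candidate, remembering that rescue does not prove a normal requirement. Expect elt-3 rescue to be partial. Its advantage is also uncertain, because dpy-7 succeeds in some laboratories, so compare them in the same allele before building the host.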